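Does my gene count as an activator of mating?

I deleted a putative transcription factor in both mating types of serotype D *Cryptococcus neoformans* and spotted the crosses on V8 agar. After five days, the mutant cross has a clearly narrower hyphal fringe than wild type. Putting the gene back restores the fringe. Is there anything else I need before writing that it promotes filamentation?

Best answer: You need to see the start of mating. A cross lacking a repressor can filament by about 8 hours yet finish with a narrower fringe, possibly because its response ends sooner. Complementation would rescue that too.

Mix the partners equally, match cell counts between crosses, and dilute until cells lie apart but wild type still filaments. Tilt the suspension along slides thinly coated with V8. Keep them moist at 26°C under the same lighting, alongside ordinary spots and each parent alone.

Look at 8–9, 18 and 44 hours, shifting the first look so that wild type has barely started. Photograph the sparse interior at 100–200× and count filaments per microcolony in similarly populated fields. Record edges separately.

Earlier, more numerous filaments mean the gene represses, whatever the fringe shows. Later, fewer filaments support your activator. Confirm that overexpression does the opposite and that early pheromone transcripts agree.

This reversal is based on one regulator, and other labs report mixed results, so compare your own slides and spots before assuming it applies.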